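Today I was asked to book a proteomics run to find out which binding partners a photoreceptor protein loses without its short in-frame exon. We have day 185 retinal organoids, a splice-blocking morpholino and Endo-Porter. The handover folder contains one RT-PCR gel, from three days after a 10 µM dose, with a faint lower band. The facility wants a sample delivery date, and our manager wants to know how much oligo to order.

My pull-down needs plenty of skipped protein, but day three probably understates what this oligo can do. Skipping in mature organoids can build for weeks, whereas raising the concentration risks toxicity from about 25 µM. I'll order enough for four weekly 10 µM doses, plus matched control oligo, and book delivery after day 28. By then I'd expect roughly half the transcripts skipped, against a third with one dose. The evidence behind those estimates is thin, so I'll check spare organoids weekly, calculating 100 × skipped / (skipped + full-length). If that falls short, I'll keep dosing and postpone.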